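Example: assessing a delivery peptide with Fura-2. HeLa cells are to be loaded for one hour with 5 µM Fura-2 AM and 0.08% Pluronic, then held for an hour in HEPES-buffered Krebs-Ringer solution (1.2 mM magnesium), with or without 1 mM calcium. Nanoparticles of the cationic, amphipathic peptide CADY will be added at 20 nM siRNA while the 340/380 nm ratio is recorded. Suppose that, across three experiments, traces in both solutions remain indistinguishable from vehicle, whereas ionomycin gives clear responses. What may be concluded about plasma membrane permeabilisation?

Let's imagine the membrane did leak and ask how we could have missed it. Ionomycin shows that the dye responds, but it also releases stored calcium and reaches organelles, so dye trapped there could pass that control. To hide a leak, though, nearly all our signal would have to come from outside the cytosol. Ordinary loading of HeLa cells leaves plenty of cytosolic dye, so that is unlikely.

Could pumps or rapid resealing conceal entry? With 1 mM calcium outside and roughly 100 nM inside, we have a ten-thousandfold gradient. Tiny, brief or rare defects could escape notice, but a sustained leak in many cells should raise the ratio. Holes large enough to release Fura-2 would admit calcium too, and escaped dye would meet saturating calcium in the bath.

We can therefore conclude that CADY particles at 20 nM siRNA cause no detectable plasma membrane permeabilisation to calcium during the recording, which is good evidence against substantial pore formation or lysis. The calcium-containing solution carries that conclusion, while the calcium-free traces add that there is no detectable release from stores. The result doesn't establish how the particles enter, or what higher doses would do.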